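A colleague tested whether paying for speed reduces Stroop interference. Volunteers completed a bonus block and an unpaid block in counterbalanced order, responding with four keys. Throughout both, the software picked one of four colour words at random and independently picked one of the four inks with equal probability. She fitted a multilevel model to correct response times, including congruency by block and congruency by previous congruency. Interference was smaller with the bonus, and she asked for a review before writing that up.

Her analysis is appropriate. With so few words, a reviewer should consider whether the difference comes from each word retrieving the response made at its last appearance. That appearance may lie several trials back, beyond the reach of her sequence term. It becomes a confound when matches between the retrieved and required responses favour congruent trials more in one block, as happens when the congruent proportion is manipulated.

Her software, however, chose ink independently of word. Whatever key was pressed when a word last appeared, there is a one in four chance that it is needed now. This holds for congruent and incongruent trials, paid or unpaid. Any benefit from a match therefore cancels out of each block's congruency effect.

She should keep her model and report reduced interference under the bonus, with the confidence interval and error rates alongside. Laboratories disagree about how much retrieval explains, so if she later varies the congruent proportion, she should check it by fitting models with and without response match. The present report can go ahead.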